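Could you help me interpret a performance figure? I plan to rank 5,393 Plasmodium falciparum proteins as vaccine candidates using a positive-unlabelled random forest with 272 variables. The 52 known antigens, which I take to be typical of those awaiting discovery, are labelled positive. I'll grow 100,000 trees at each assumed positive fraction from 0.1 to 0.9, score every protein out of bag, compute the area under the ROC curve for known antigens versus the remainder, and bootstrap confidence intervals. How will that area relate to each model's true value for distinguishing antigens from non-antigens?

My first concern is that the remainder contains undiscovered antigens, which count as false positives whenever the model correctly ranks them highly. How much does that matter? If the known antigens are typical, they should outrank hidden ones about half the time when scored out of bag, while outranking real non-antigens at the true AUC. With a fraction f of antigens among the 5,341 unlabelled proteins, I therefore expect observed AUC = (1 − f) × true AUC + f/2.

A true area of 0.90 would appear as 0.86 at f = 0.1, 0.78 at 0.3 and 0.70 at 0.5. I could ignore this only if hidden antigens made up a few percent, below anything you are considering. More trees won't remove the bias, and the bootstrap intervals will surround the biased value.

So I expect your area to understate the true value for any model better than chance, although sampling noise with 52 positives could mask a small gap. Model order is preserved in expectation, because the real f is the same whatever fraction you assume in training. I would report it as a positive-versus-unlabelled AUC, then show (observed AUC − f/2)/(1 − f) across plausible values of f, treating results clearly above 1 as evidence that this f is too high.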